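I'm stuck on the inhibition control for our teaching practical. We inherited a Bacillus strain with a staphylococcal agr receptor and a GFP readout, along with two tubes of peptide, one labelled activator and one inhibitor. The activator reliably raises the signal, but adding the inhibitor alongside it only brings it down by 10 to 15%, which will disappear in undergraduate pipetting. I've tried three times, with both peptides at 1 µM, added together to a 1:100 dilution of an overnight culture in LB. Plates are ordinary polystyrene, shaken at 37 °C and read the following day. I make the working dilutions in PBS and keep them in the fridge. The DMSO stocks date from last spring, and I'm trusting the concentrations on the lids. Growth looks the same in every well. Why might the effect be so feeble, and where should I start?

My best bet is that you're using too much activator. These inhibitors are usually competitive, and agr receptors often respond at low nanomolar concentrations, so 1 µM can swamp the inhibition.

Start with fresh dilutions and titrate the activator from 0.1 nM to 1 µM. Choose the dose giving 50 to 80% of maximum, then titrate inhibitor from 1 nM to 10 µM, adding it 15 minutes beforehand. Include vehicle and inhibitor-only wells from the first plate, with DMSO matched at 1% or less.

Three other things could contribute:

- The inhibitor may be a partial agonist or a poor match for your receptor. Some peptides that inhibit in staphylococci activate in Bacillus, as AIP-III can on S. aureus AgrC-I. If inhibitor-only wells approach the activator signal, change peptide, because adding more won't help.
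- The overnight read may let inhibited wells catch up, because GFP accumulates. Use exponential cells at OD600 around 0.1 and read hourly for six hours. An early gap that later closes points to timing.
- The inhibitor may have deteriorated, since these peptides hydrolyse in PBS and stick to plastic. Compare old and fresh dilutions, and switch to single-use frozen DMSO aliquots.

If a hundredfold excess still does little, check the stock by LC-MS or buy another inhibitor for your receptor's agr group and test it alone first. For S. aureus AgrC-I, choose AIP-II. For the class, aim for at least 70% inhibition of the rise above vehicle, since basal AgrA activity can supply much of the total signal, and provide solutions that students can pipette in volumes of 20 µL or more.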